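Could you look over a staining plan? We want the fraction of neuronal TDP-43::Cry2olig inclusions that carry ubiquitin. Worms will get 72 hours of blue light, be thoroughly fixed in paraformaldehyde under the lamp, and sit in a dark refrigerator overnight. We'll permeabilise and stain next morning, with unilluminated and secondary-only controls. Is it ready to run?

The night in darkness caught my eye, because it assumes that something stable in the short term stays that way. Gradual processes escape early inspection. A tied sea slug nerve can stain normally for a peptide after one day, yet fade on its disconnected side by three.

In living worms, your inclusions can be immobile by photobleaching after six dark hours and then dissolve at about twelve, which would leave you little to score. Experience varies between labs, so check that lifetime before any future work with live animals.

However, whether they clear by disassembly or degradation, the protein has to be free to leave or the cells able to destroy it. Yours will be dead and crosslinked before the lamp goes off. Refrigerate them and stain in the morning as planned.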